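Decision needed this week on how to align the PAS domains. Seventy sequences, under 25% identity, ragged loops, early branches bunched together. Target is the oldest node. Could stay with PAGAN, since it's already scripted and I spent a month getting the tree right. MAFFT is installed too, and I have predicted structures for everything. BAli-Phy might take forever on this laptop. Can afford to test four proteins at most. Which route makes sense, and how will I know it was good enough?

I'd use a structure-guided alignment, keep your tree for the reconstruction, and run MAFFT as the main comparison. Below 25% identity, structures usually place the PAS core more reliably than sequence alone. Skip BAli-Phy, since seventy sequences are unlikely to converge on a laptop this week.

- Trim the models to consistent domain boundaries and align them with FoldMason or PROMALS3D. Inspect the strand register, and distrust structural matches where pLDDT is below about 70.
- Run MAFFT L-INS-i (--localpair --maxiterate 1000) on the same sequences, as it's a better bet than PAGAN for a root like yours. MAFFT with manual correction is your fallback if the models prove poor.
- If you also run PAGAN, let it build its own guide tree. With divergent, gappy sequences and bunched early branches, supplying even the correct tree can worsen the oldest ancestor while improving younger ones. That may not hold for every family, so check with sequences simulated on your tree before relying on PAGAN.
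- Reconstruct from each alignment on your topology, refitting branch lengths and inferring gaps separately so that loops don't become inflated.
- Repeat with a plausible alternative root or early branching order, because those bunched branches may matter as much as the alignment.

You're ready to order when the core and likely functional residues largely agree, differences fall mostly in loops, and the ancestors predict as compact PAS folds. High posteriors alone won't tell you, because they assume the alignment is right.

Spend your four proteins on the structure-guided ancestor, its alternative with all runner-up residues above 0.2 probability, the MAFFT ancestor, and the alternative-tree ancestor. If all fold and share the property you care about, the alignment was good enough. If they disagree, report that property as unresolved or target a younger, better-supported node.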